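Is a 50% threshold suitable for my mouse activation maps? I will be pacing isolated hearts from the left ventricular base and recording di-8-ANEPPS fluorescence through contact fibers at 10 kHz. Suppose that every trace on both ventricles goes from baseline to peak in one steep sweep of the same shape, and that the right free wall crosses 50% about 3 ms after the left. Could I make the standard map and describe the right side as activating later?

Yes, make the standard map and describe it that way.

Half-amplitude timing causes trouble in this preparation when right ventricular upstrokes have two phases, a fast rise and then a slower climb. The second phase adds height and moves the halfway crossing later. With your dye, fibers and pacing chamber, such sites trail electrodes by about 2 ms on average, and a small delay there calls for derivative timing and electrode confirmation.

In the case you describe, however, every trace rises in one sweep of the same shape. You would be seeing that with a fast dye at 10 kHz, so neither a sluggish indicator nor long frames would be blending two phases together. For uniform upstrokes recorded like this, half-amplitude timing matches electrodes on average as well as derivative timing does.

You can follow the ordinary procedure:

1. Orient each trace so that depolarization is upward, and choose steadily paced beats with consistent capture.
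2. Measure the baseline just before each upstroke and the peak just after it.
3. Set that site's threshold to baseline + 0.5 × (peak − baseline). Using each site's own amplitude allows for differences in brightness.
4. Find the first upward crossing, interpolating between the samples on either side.
5. Subtract the stimulus time, and average the resulting activation times over your chosen beats.
6. Plot those times against fiber position. Calculate the difference between right and left regions within each heart, and then summarize across hearts.

In your methods, give the pacing site, cycle length, dye and sampling rate, and include a representative upstroke from each ventricle so that readers can see what you timed.

The right ventricle really can activate later, and that is unsurprising when the wave starts on the left and has to travel there. Keep your 50% threshold and report the 3 ms as later right ventricular activation during left ventricular pacing.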